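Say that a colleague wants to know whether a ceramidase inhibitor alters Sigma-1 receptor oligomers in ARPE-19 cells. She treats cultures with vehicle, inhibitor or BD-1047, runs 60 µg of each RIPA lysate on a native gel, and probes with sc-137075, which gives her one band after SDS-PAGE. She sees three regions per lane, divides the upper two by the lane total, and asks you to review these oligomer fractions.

Adding up everything above the protomer inflates her oligomer fractions. In this preparation, the top region is background, about as strong in cells lacking the receptor. Her clean SDS-PAGE band cannot validate native bands.

She should rerun the samples beside Sigma-1 receptor knockout lysate, equally loaded on one native gel, and measure only regions that vanish in the knockout. If she has no knockout, the lower-to-middle shift with BD-1047 provisionally identifies protomers and oligomers. She should then compare inhibitor with vehicle using middle/(middle + lower), leaving the top out altogether.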